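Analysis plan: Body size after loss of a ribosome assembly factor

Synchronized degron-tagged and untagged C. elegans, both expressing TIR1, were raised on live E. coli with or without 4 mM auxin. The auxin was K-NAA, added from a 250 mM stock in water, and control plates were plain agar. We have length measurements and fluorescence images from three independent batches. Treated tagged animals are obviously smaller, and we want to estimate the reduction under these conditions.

A hasty verdict would wrongly dismiss the small animals as underfed because the auxin dose is high. That concern arises with IAA or free NAA delivered in ethanol, which can support poorer lawns at about 4 mM. These plates received the potassium salt in water, so neither a free acid stock nor ethanol was involved. Plain agar is the appropriate control, and the standard analysis will proceed.

We will average lengths within each plate and then within each condition and batch. For each strain and batch, percentage reduction will be 100 × (1 − treated mean ÷ control mean). We will subtract the untagged reduction from the tagged reduction to account for any general effect of treatment. We will report all three batch values, their mean and a confidence interval.

Depletion will be expressed as background-subtracted fluorescence in the relevant cells divided by the untreated mean, avoiding gut autofluorescence.

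The estimate will be labeled as the effect on 4 mM K-NAA, since another auxin need not give the same magnitude.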